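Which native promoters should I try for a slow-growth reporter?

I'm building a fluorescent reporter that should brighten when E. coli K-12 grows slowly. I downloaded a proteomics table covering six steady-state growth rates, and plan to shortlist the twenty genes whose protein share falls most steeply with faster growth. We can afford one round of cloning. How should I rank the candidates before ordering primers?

A shortlist from that table alone will probably include genes that are usually flat, or that even rise with growth. Slopes often change sign between studies, and picking the extremes favors one study's errors and peculiar media.

Rank on a consensus instead. Find all wild-type, steady-state datasets covering at least a twofold range of growth rates, aiming for dozens of conditions altogether. Match gene identifiers and convert to copy fractions. Inside each dataset, regress ln(fraction) on growth rate, saving the slope k and its standard error SE. Fitting one merged table would let laboratory offsets pose as growth effects.

Score genes present in most datasets by Σ(k/SE²)/Σ(1/SE²). Check sign agreement, and make sure no small dataset wins through an accidentally tiny SE.

Before ordering, rebuild the scores from about 100 random subsets of conditions at each of several sizes. If the shortlist keeps changing near full size, noise is still choosing some candidates.

These scores average over environments, so a reporter meant for one particular nutrient limitation needs data from that limitation.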